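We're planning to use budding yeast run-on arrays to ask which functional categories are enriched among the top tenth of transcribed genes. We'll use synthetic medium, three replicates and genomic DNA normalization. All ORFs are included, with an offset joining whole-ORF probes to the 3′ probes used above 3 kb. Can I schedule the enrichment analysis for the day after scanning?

Before fixing a date, consider that your categories differ in more than function. Whenever a cutoff is applied to a score that some side trait raises, groups rich in that trait come out enriched. Yeast size screens suffer from this: volume gained before commitment to division depends on growth rate, so slow growers get picked out as having faulty timing.

Your side trait is a short ORF. Normalized run-on falls with length considerably more than Pol II ChIP does. Categories full of small proteins will gain places in your top tenth, while those full of large ones will lose them, and all three replicates will agree.

Schedule the enrichment for after you have coding-region ChIP from the same medium and have removed that excess trend, which your offset leaves behind. Put both assays on a log2 scale and standardize them over shared genes. Divide the genes at 3 kb, then fit a lowess curve against length for each assay in each group, with a 20% span to start. Subtract the run-on-minus-ChIP curve difference from every run-on z-score, and draw your top tenth from the corrected list.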